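Many processes deliver most when driven only moderately. Soak germinated bottle gourd seeds in Agrobacterium carrying a gene-silencing vector, and a fairly dilute suspension silences most seedlings. Use the density customary for leaves, and success drops severalfold, possibly through stress or plant defences. A customary amount can already be too much.

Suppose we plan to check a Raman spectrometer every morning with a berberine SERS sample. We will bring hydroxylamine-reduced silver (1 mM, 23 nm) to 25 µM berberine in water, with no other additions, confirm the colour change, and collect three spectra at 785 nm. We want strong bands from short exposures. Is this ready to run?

Look at the ample dose, adopted with no lower one beside it, because wherever an ingredient drives a process, ample may be past the best. Berberine takes the place of the bacteria, and well-formed silver aggregates that of the silenced seedlings. Our bands would be needlessly faint, perhaps because excess dye restabilises the particles, and we might blame the spectrometer.

So change the plan first. With this colloid, 10-100 µM gives several times less signal than the narrow maximum near 1 µM, while 0.1 µM gives none. Mix one volume of 20 µM stock with nineteen of colloid and read it immediately. Overdosed samples also change colour, and monolayer estimates are too loose to help, so confirm the dose by comparing extinction spectra and choosing the strongest band near 700 nm.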